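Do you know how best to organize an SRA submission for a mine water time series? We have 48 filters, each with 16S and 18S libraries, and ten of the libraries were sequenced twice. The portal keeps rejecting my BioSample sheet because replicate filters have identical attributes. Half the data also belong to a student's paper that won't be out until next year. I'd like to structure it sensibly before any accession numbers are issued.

I'd register 48 BioSamples, one per filter, and send the reads as two submissions with separate release dates. The rejection happens because the uniqueness check ignores sample name, title and description, so replicates must differ in another attribute.

1. Agree on the split with the student first. If the papers use different filters, two BioProjects are easiest to manage, and NCBI can link them under an umbrella later. If they share filters, such as 16S in one paper and 18S in the other, use one BioProject and reuse the BioSample accessions in the second submission.

2. Choose the MIMARKS survey water package, with an organism such as "mine drainage metagenome". Add a custom column called "replicate", plus a "filter_id" column holding your unique field labels. That clears the error without altering dates or coordinates.

3. In the SRA metadata, give each library its own row and ID, such as F01_16S and F01_18S, both pointing to the same BioSample. Use AMPLICON as the strategy, METAGENOMIC as the source and PCR as the selection, and name the primers in the design description.

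4. Give the ten repeats their own rows, with a suffix such as _run2 and a note that they are the same library resequenced. That makes 106 rows overall. You could list the extra files on the original rows, but they would be merged, and denoising works best with sequencing runs kept apart.

5. Upload demultiplexed, gzipped FASTQ files without quality filtering or merging. Check that filenames are unique, since repeat runs often reuse them.

6. Set the student's release date generously, as you can release early or extend it. Releasing reads also makes their BioProject and BioSamples public, so leave the student's unpublished chemistry off any shared records for now.

Keep a master sheet linking filters, libraries, files and accessions, and cite run accessions in each paper. If something ends up mislinked, email SRA staff for a correction, because resubmitting creates duplicates.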